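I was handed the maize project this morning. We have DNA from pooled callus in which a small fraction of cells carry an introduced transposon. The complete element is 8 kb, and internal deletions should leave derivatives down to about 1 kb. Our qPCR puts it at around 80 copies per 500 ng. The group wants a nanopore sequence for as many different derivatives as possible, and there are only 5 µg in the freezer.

I should keep all sizes together and amplify in four ten-cycle rounds, purifying between them.

My instinct was to cut size fractions first, since gains of 1.9 for short molecules and 1.5 for long ones compound to about 10,000-fold over 40 cycles. But I invented those gains, and they ignore what restarting does. New reagents and removal of primer artifacts probably keep long templates going. I should expect bands up to 8 kb, whereas one continuous run might not even supply a library.

I'll set up six independent 50 µl LongAmp Taq reactions with 500 ng each. They get six cycles with outer primers, as five would need over roughly 200 copies, and then 1.0× beads. Two cycles with nested primers will add unique molecular identifiers (UMIs) and universal tails at both ends. I'll clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.

Next comes the part I mustn't shorten. All the tagged product goes into ten cycles with universal primers and ten-minute extensions at 65°C. I clean with 1.0× beads, elute in 30 µl, and move 10 µl into new mix, continuing until four rounds are done.

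After checking for a broad band pattern, I'll calculate library input as fmol ≈ 1,515 × ng / mean bp. My read filter must admit the 1 kb forms. I'll group by UMI pair, drop chimeric pairings, and aim for about 15 reads per consensus. Pre-amplification gives one template several UMIs, so I'll merge similarly sized sequences above 99.5% identity. Only recurrence between reactions indicates multiple copies.

I may recover just a tenth of the input, miss primer-site variants, and merge near twins, so I won't claim true frequencies. The method's support comes from human proviruses, which makes a maize pilot necessary. I'll compare its deduplicated lengths with limiting dilution and fractionate only if long elements have vanished.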